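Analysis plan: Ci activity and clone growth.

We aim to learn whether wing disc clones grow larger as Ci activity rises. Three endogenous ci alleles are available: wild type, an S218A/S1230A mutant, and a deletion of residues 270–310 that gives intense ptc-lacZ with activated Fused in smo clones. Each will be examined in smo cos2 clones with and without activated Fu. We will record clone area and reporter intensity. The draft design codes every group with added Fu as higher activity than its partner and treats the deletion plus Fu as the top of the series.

The groups will be ordered by measured activity, because the draft coding could run backwards for both mutants and distort the growth relationship.

**Predictions.** We will map each allele against all reported Fu sites, including S218, S286/T294, S1230 and S1382. Without Cos2, Fu should roughly double the activity of intact Ci. Variants missing a site cluster should stay flat or fall, often by one-third to two-thirds. This includes the deletion, which removes S286/T294. Its strong response in smo clones occurs with Cos2 present, and Cos2 probably helps Fu act through the remaining sites.

**Genotypes and baselines.** Each knock-in will be the only Ci source, with dose-matched wild type in every background. We will measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The deletion may be near maximal in cos2 clones before Fu is added.

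**Fu effect.** We will examine smo and smo cos2 clones, each with and without activated Fu. Activity equals clone ptc-lacZ intensity divided by border intensity in wild-type discs from the same experiment. The Fu effect equals activity with Fu minus activity without it, tested two-sided.

**Checks.** Wild-type Ci must rise with Fu in cos2 clones, showing that the kinase works there. Full-length Ci staining will separate lower activity from lower abundance. Anterior Engrailed will be scored because ptc-lacZ can saturate and Engrailed can repress ci. No allele will be called unresponsive until its border has been compared with and without Fu kinase activity.

**Growth.** Clone area will be regressed on measured activity within each Cos2 background. Groups in which Fu lowers activity will be retained.

**Limits.** Support for the reversal is narrow and rests on membrane-tethered Fu, and its cause is unknown. Deletions remove more than sites, so attribution to S286/T294 will require point mutants. We will not extend the reversal to normal border signaling.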